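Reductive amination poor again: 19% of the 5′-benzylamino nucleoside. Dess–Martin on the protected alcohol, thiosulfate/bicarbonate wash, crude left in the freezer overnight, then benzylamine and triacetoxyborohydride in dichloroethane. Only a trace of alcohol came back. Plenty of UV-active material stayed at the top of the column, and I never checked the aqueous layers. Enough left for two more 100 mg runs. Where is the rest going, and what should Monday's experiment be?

My best bet is that most of it is lost as the aldehyde, before the amine goes in. Nucleoside 5′-aldehydes readily form hydrates and oligomers, and stored crude they can eliminate the 3′ substituent or lose the nucleobase. That would explain the polar material, and the trace of alcohol argues against incomplete oxidation or direct reduction. Next likeliest is product sticking to the silica, followed by aqueous losses, especially if your protecting groups are small.

Before spending a run, flush the old column, if you have it, with 10% methanolic ammonia in dichloromethane, and check that and any surviving washes by LCMS. Product in either means an isolation problem. Free nucleobase points to decomposition, though some of the UV activity may just be iodobenzoic acid.

On Monday, take 100 mg straight through. Oxidise with 1.3 equivalents of Dess–Martin in dry dichloromethane for one to two hours, wash quickly with cold thiosulfate/bicarbonate, and back-extract with ethyl acetate. Dry, coevaporate three times with dry acetonitrile below 35 °C, then weigh it and run a quick NMR in dry DMSO-d6. Low mass means aqueous loss, a weak aldehyde signal near 9.5 ppm with exchangeable doublets near 6 ppm suggests hydrate, and a new vinyl signal suggests elimination.

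Immediately dissolve it in 3 mL of dichloroethane with powdered molecular sieves, add 2 equivalents each of acetic acid and benzylamine, and add 2 equivalents of fresh triacetoxyborohydride after 15 minutes. Follow it by LCMS, watching for dialkylation too. Quench with bicarbonate, extract thoroughly, and run a short column in 2 to 10% methanol in dichloromethane with 1% triethylamine. Keep every layer.

If the aldehyde is poor even when fresh, use the last 100 mg to make the tosylate and displace it with excess benzylamine at 50 to 60 °C. With a purine or base-labile acyl groups, choose a Mitsunobu with N-benzyl-2-nitrobenzenesulfonamide instead, followed by thiolate deprotection.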